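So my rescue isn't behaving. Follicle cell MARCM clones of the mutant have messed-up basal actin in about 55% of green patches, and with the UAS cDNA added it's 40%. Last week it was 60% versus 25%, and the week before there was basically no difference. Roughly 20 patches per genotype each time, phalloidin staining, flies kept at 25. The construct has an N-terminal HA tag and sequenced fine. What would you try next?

I'd stain for HA alongside phalloidin next. You may well have partial rescue, since with 20 patches per genotype, sampling alone can shift the difference by 30 percentage points.

Score blind, aiming for about 100 patches per genotype across three dissections, with wild-type clones as a baseline. Match stage, clone size and time after heat shock, because basal actin changes considerably with stage. From stage 6, actin-Gal4 may also escape Gal80 and turn non-mutant cells green, diluting the difference. Check flies lacking FLP, and if they leak, score earlier or mark clones independently of Gal4.

If HA is absent from some females' clones, check whether the transgene is segregating. If it's weak, wait two more days after induction or move all genotypes to 29 °C. If it's strong but rescue stays poor, express it in wild-type clones to test whether overexpression disrupts actin. If those look normal, try an untagged construct, then an independent allele to check for a second mutation.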